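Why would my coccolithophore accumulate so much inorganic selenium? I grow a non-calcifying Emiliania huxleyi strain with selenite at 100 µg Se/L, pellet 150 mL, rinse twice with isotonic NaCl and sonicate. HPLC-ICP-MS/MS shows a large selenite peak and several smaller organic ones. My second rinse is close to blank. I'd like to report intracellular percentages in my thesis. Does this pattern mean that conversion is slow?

You can't conclude that yet, because part of that peak may come from the cell surface. Selenite can stay attached through NaCl rinses and then enter the extract, so your nearly blank rinse doesn't settle anything.

Harvest again and put 25 mM sodium phosphate in each of three washes. It takes off more selenite, probably through competition for surface sites, and generally preserves the organic compounds. The rest of the solution is 0.6 M NaCl and 2.4 mM NaHCO₃, at a final pH of 7.5, without calcium or magnesium.

Keep everything cold. Pellet at 5,700 × g for 20 minutes, spin each wash at 3,800 × g for 10 minutes, and finish by freezing in liquid nitrogen.

The evidence is narrow, so verify it on one pooled batch given one, two or three washes with and without phosphate. Compare the cell extracts on a per-cell basis. Selenite should approach a floor with steady organic signals. If both decline, you're probably losing or damaging cells. In your thesis, label the leftover peak "putative, wash-resistant selenite."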